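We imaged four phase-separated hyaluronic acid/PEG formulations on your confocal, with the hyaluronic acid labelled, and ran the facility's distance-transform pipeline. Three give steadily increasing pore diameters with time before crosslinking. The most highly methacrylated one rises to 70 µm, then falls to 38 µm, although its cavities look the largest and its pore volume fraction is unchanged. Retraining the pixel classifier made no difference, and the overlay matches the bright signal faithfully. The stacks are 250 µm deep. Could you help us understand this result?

My best bet is that small, bright droplets of hyaluronic acid have formed inside the large cavities. Methacrylation changes the polymer's interaction with water and PEG, so that formulation may undergo secondary phase separation or form aggregates. A distance transform measures to the nearest bright object, so one central speck can roughly halve a cavity's apparent diameter while barely changing pore fraction. Retraining wouldn't help, because the classifier is correctly finding real material.

You can check this with your existing stacks:

1. Inspect single slices from the 70 and 38 µm samples beside their distance maps. Look for bright islands in the cavities, each surrounded by a dip in the map. Measure about 20 cavities by hand for comparison.

2. On a copy of the mask, remove bright objects that are disconnected from the network, using connected component labelling and a size filter (MorphoLibJ in Fiji does both). Work in 3D, since real struts can look like islands in one slice. Set the cutoff just above the droplet volume and rerun. If the diameter recovers to 70 µm or more with little change in pore fraction, you have the explanation.

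3. If the cavities are clear, look for many tiny dark pores inside the walls. These can drag down a mean taken per pore while the big cavities keep growing. A volume-weighted local thickness distribution will be much less affected.

If droplets touch the walls and survive filtering, try a small morphological opening of the bright phase, checking that thin walls remain, or fall back on the manual measurements. Stack depth is a less likely cause, but cavities above roughly 100 µm will often be cut off, so treat those sizes cautiously.

Apply any correction to all four formulations, where the other three should barely move. Report cavity diameter and droplet content separately, and keep the original values too, since the droplets could matter for transport or cell entry.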